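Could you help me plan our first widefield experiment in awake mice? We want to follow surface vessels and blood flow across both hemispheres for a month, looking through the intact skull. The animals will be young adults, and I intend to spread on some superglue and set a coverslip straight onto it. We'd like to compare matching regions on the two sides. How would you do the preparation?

I would change the adhesive to Norland Optical Adhesive 61 (NOA61). One wet layer of superglue under glass leaves permanent blind patches, as does Metabond-like methacrylate, and each patch also spoils the comparison with the opposite side. NOA61 gives fewer patches and more visible vessels. The extra working time may be why, although thin coats of superglue might serve equally well.

Place a little on clean, dry, chemically untreated bone and clear any bubbles. Lower a 10 mm coverslip, 0.13–0.16 mm thick, then fill from the rim. Now search under the microscope for remaining bubbles, since any you cure are there for good. Cover the eyes and apply 310–330 nm light for two to five minutes, just until solid, to limit heating. Expect four usable weeks, possibly with slight haze after two.

Not every lab sees the same benefit, so try about three windows per adhesive on fresh surplus cadavers and score the hidden fraction blind an hour later. Unless superglue clearly wins, start with NOA61 and inspect your first mice weekly.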